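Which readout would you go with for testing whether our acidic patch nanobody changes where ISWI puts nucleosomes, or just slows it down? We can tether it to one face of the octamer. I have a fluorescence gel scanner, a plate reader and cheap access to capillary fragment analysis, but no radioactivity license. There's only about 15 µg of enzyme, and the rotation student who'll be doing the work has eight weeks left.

I'd use a native gel time course with fluorescent DNA. It shows the distribution of positions, and the student can learn it in a week. Plate reader FRET is better for rates, but can confuse a shifted endpoint with incomplete sliding.

Run both end-positioned and centered nucleosomes on the same length of DNA, with about 60 to 80 bp of total linker, with and without nanobody. Start with 20 nM nucleosome, 50 nM ISWI and 1 mM MgATP with regeneration. Sample from 30 seconds to two hours, then overnight and, in the pilot, at two and four days. Quench with excess ADP and plasmid DNA, and run on 5% acrylamide. At 10 µl per lane, you have enough for roughly 200 lanes, assuming the isolated ATPase.

Keep the enzyme in excess. If the unblocked patch faces the linker, the octamer may pass through the center toward the far end. With limiting enzyme that can take days, so an early plateau can look like normal centering.

If the nanobody only slows sliding, both substrates should eventually reach the control distribution and stay there. If they converge on a different one, it changes positioning. Centered nucleosomes moving off center only with nanobody would be especially convincing. Add fresh enzyme at the plateau to check that the reaction hasn't simply died.

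The nanobody may shift bands itself, so include no-ATP lanes for every substrate, incubated for the full duration, and ideally a tethered nonbinding nanobody.

Gels won't tell you which end the octamer approached. If you see a difference by week four, map those endpoints with exonuclease III and capillary analysis, using unremodeled nucleosomes as references.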